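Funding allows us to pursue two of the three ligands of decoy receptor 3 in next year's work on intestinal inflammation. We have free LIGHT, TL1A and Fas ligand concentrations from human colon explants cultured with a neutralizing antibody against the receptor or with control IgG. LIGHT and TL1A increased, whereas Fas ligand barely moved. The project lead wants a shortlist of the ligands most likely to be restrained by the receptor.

No ligand will be dropped until we know that the antibody could have released it. An observed increase reflects both how much was bound and what share came off, so a shortlist based on increases alone may simply record the antibody's preferences. A shared binding region does not ensure equal release.

The deciding experiment will use three sets of receptor-coated wells, each loaded beforehand with one ligand. Wells will then spend six hours in the same ligand concentration, alone, with isotype, or with antibody at doses bracketing the explant exposure. We will wash, measure retained ligand below saturation, subtract blanks, and compute displacement as 1 − (antibody signal / isotype signal). We will also verify that antibody leaves the ELISA standards unchanged and that excess receptor lowers their signal.

If Fas ligand is readily displaced, it can reasonably take lower priority, although fast clearance remains possible. If it resists, it stays a candidate until direct measurement of complexes or receptor knockdown informs the choice. Plate fractions may not carry over to tissue, so we will not use them to calculate pool sizes.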